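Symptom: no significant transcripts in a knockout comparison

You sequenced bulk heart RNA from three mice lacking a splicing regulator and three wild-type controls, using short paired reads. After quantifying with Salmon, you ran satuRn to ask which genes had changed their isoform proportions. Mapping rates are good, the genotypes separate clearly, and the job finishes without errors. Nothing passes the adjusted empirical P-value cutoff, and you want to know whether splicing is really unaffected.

**Likely cause.** At three to five replicates, satuRn has little power, so an empty list says almost nothing about the knockout.

**Fix.** Switch to edgeR's rewritten diffSplice, which is far more sensitive while controlling false discoveries. You need edgeR 4.6 and limma 3.64 onward; diffSpliceDGE is the older method.

Generate Salmon Gibbs or bootstrap resamples and read them with catchSalmon. Compute `catch$counts / catch$annotation$Overdispersion` to offset the noise from ambiguously assigned reads. Place these values and gene identifiers in a DGEList. Follow with filterByExpr, normLibSizes, glmQLFit and diffSplice, specifying the identifiers and genotype coefficient. In topSplice, choose t-tests for transcripts, Simes for genes with one standout isoform, or F-tests when several shift.

**What will not work.** Feeding the divided table back into satuRn makes its ordering worse, so leave its input raw. Division benefits edgeR, limma and DEXSeq, but it hardly dents DRIMSeq's false positives.

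**Confirm the fix.** Results from other groups are inconsistent. Look for increased prior degrees of freedom and a t-test P-value histogram whose only peak is near zero.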